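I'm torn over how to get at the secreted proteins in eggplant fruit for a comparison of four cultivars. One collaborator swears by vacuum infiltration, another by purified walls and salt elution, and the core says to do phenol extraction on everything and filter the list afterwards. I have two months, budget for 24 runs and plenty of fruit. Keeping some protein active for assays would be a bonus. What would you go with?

I'd go with vacuum infiltration. Eggplant's spongy flesh infiltrates easily, and keeping cells intact limits browning and gives you active protein. Purified walls are better for ionically bound proteins but lose soluble ones, while total phenol extraction sacrifices activity and buries scarce secreted proteins.

Spend two weeks piloting all four cultivars at matched maturity. Rinse seed-free pieces about 5 mm thick, then gently infiltrate with cold 25 mM acetate at pH 5.5, containing 150 mM NaCl and 10 mM fresh ascorbate. Blot, spin over mesh at about 500 g for 10 minutes, and concentrate on a 10 kDa filter, reserving a desalted portion for assays. Check leakage with glucose-6-phosphate dehydrogenase, aiming below about 1% of total tissue activity. Softer cultivars may leak more, which can masquerade as a difference in secretion.

Use four runs for the pilot, one per cultivar, and twenty for five biological replicates each, ideally from separate plants. Randomize preparation and run order, and book the core now for week five.

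If leakage stays high or yields are poor after two weeks, switch everything to purified walls, ground with PVPP, ascorbate and metabisulfite and eluted with 0.2 M calcium chloride followed by 2 M lithium chloride. If those darken, grind fresh tissue in pH-adjusted buffer with PVPP, 20 mM DTT and 10 mM TCEP, which stays active in acid. This is unproven in eggplant, so check color and activity on a small batch. Keep phenol extraction for cleaning up MS aliquots that are brown or thick with pectin.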